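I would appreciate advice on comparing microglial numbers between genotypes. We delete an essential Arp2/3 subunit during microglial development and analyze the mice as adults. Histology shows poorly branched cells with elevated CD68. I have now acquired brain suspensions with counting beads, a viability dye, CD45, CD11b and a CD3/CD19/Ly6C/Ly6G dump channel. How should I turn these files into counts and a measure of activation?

The usual first move is to draw a CD11b-bright gate on controls, copy it to mutants and read activation from CD45. Here that could suggest cell loss that never happened and miss the reactive state. With developmental Arp2/3 deletion, microglia may keep low CD45 even as a subset drops far down the CD11b axis.

Build the count from live, single, dump-negative CD45-positive events instead. Look through the CD45-low band with no CD11b cutoff, using a fluorescence-minus-one sample to locate background. Include one in your next run if you lack it.

If you find high and low populations, count both. Their total per sample is (high events + low events) × beads added/beads acquired. Give each mouse's low/(low + high) fraction and each gate's CD11b and CD45 intensities, compared with Cre-only controls. Unchanged CD45 would not contradict your histology.

We do not know how widely this split holds across lines. Check yours by counting parenchymal PU.1-positive cells in sections and scoring how many retain CD11b.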